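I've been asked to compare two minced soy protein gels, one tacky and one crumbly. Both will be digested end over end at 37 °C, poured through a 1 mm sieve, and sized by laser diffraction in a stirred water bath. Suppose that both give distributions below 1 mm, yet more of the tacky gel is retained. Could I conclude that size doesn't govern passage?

The instrument and the sieve would receive the material in different states. Dilution and stirring can undo weak contacts, so anything held together by them may vanish from the measurement while still obstructing an opening.

Here the bath could dismantle tacky soy clusters, and I'd dismiss size because I had underestimated it. For soy that's only a suspicion. It comes from whey, where sticky pH 3 mince is partly retained after tumbling, probably as clumps, although equally fine pH 5 mince passes entirely.

Before concluding anything, I need to see undisturbed digesta. I'll tip a spare tube gently into a wide dish, photograph it in its own fluid, and size whatever moves together as one object. Then I'll disperse it and repeat. I'll also photograph the sieve residue before rinsing. If clumping is responsible, that residue should fall apart into fragments under 1 mm.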